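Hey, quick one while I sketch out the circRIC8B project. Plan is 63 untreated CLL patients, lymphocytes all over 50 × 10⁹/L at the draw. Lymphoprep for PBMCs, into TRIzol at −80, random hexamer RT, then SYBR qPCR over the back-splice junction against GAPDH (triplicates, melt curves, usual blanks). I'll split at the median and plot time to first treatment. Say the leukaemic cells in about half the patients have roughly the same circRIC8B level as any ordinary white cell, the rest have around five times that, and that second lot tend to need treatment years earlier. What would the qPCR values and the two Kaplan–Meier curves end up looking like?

Lymphoprep collects all the mononuclear cells, so your qPCR averages over CLL cells, T cells, NK cells and monocytes, weighted by how much RNA each contributes. That would matter if the normal cells supplied much of the signal. In your patients, though, they'll amount to roughly 2–5 × 10⁹/L against a lymphocyte count above 50, so most preparations will be about 90% leukaemic or better. On your assumptions, the normal cells aren't rich in circRIC8B either. At 90% purity, a low sample reads 1 and a high sample reads about 0.9 × 5 + 0.1 × 1 = 4.6. Even if normal cells supplied a fifth of the RNA, you'd get 4.2, so sorting wouldn't change the picture.

You should therefore see two clusters of values about four- to fivefold apart, with the high group's ΔCt against GAPDH roughly 2–2.3 cycles lower. There will be scatter between patients, but that gap is well beyond the few tenths of a cycle expected between triplicates. The median will fall near the division, giving groups of 31 and 32, with a few misplaced if the true split isn't quite even.

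The high-circRIC8B Kaplan–Meier curve will drop earlier and run below the low group's, with median time to first treatment shorter by years. Both will be visibly stepped at this sample size, and the low group may not reach its median during follow-up.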